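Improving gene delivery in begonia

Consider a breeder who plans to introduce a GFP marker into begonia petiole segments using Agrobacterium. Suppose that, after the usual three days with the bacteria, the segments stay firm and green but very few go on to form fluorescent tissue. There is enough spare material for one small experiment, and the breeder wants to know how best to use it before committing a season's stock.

Try a longer co-culture on half of one small batch, keeping the other half as a control. Inoculate all the segments together and distribute them on identical barely damp filter paper. Move one group to selection after three days and the other after six. Four weeks after inoculation, divide the number of segments with living fluorescent growth by the number each group started with. Segments lost to drying or overgrowth count as failures, because scoring only survivors would flatter a treatment that kills tissue.

The idea comes from in vitro bud clusters of Impatiens walleriana. They express no GFP after a co-culture of one or two days, but about 30% do after six or seven. Simply repeating a customary schedule can thus conceal a workable method.

That benefit isn't established for other species, begonia included. Nor should the paper be trusted to prevent rot, as even impatiens seedling nodes can decay within days of inoculation. Inspect the dishes throughout, and adopt six days if it gives the larger fraction of living fluorescent explants. Otherwise, stay with three.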